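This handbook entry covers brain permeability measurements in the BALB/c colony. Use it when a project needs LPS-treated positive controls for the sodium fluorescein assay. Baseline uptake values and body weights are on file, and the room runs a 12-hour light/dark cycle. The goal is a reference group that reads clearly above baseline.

1. Avoid escalating a single evening injection. In C57BL/6 mice, 3 mg/kg may barely cause leak, yet 5 mg/kg can kill.
2. Give 2 mg/kg intraperitoneally one hour after lights-off, two days running, because in that strain repetition can deliver consistent leak while sparing the animals.
3. Assay fluorescein 24 hours after the second dose, when leak is expected.
4. Pilot this against time-matched vehicle controls, checking uptake, survival and humane endpoints. Support is limited to young C57BL/6 males and differs between labs, so BALB/c mice may respond differently.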